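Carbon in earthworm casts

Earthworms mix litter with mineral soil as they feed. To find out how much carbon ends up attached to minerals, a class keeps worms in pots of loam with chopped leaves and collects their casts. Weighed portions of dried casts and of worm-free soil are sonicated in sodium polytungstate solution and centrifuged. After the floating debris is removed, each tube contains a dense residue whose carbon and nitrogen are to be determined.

The residue should go into the oven with its remaining salt. Remove as much liquid as possible, transfer the solids to a weighed dish, and dry them with any transfer water at about 50 °C until the mass is steady. Record this mass and grind the entire contents.

Multiply the measured concentration by that same mass, then divide by the dry mass of sample taken. Salt adds weight in exact proportion as it dilutes, so no correction is needed, provided the reagent supplies no carbon or nitrogen. Test the powder beforehand, choose a low-nitrogen grade, and check the summed fractions against unfractionated material.

Cleaning the residue with repeated changes of water gives a low result. Sodium-saturated material sheds organic matter as the salt is diluted, and the dissolved part is poured away however fast the centrifuge runs. For soil, expect three changes to cost on the order of a tenth of total carbon. Carbon-rich casts might lose more, masking the worms' effect. This is an extrapolation from topsoils, which a washed duplicate can test.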